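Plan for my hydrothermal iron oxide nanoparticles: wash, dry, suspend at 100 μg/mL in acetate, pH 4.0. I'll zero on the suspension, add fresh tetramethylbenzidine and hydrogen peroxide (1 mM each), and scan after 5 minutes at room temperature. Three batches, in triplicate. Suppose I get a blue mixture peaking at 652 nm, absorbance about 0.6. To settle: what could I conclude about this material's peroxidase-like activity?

A blue product peaking at 652 nm is characteristic of one-electron oxidation of tetramethylbenzidine. With an absorption coefficient of about 39,000 per molar per centimetre and a 1 cm path, an absorbance of 0.6 represents roughly 15 μM product. Zeroing on the suspension cancels the particles' absorption and scattering provided their dispersion stays similar. Settling or aggregation could shift that baseline, but would not create a distinct band and a visible blue colour.

The sample also differs from its zero by containing both reagents, so any uncatalysed reaction between them does not cancel. That reaction is slow, however. With fresh reagents at 1 mM, pH 4 and room temperature, five minutes should give roughly a few hundredths of an absorbance unit at most. It would need to be tens of times faster to explain this signal.

The remaining question is whether the suspension produces colour by another route, through dissolved iron or oxidation without peroxide. Washing removes most soluble precursor, and iron oxides dissolve slowly in acetate at pH 4, so a fresh suspension is unlikely to supply enough free iron to dominate. Ordinary iron oxides also oxidise this indicator only weakly without peroxide. A particle-free supernatant and mixtures omitting peroxide or particles would document these contributions, but all are expected to be small.

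The result, reproduced across three batches, would support the conclusion that the material has peroxidase-like activity under these conditions, promoting peroxide oxidation of tetramethylbenzidine at an average of roughly 3 μM blue product per minute. A single endpoint would not establish the mechanism, kinetic constants or activity at neutral pH.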